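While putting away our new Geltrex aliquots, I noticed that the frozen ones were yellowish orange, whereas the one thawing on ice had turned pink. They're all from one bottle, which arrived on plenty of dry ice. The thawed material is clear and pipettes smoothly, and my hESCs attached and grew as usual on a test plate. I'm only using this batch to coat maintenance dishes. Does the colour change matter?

No, the colour change is normal, and you can carry on using the batch. Standard Geltrex contains phenol red, a pH indicator, in a bicarbonate-buffered medium. Freezing and exposure to carbon dioxide from dry ice shift the pH, so frozen material often looks yellow or orange. As it thaws and equilibrates with air, it returns to red or pink. Small differences in shade between tubes are also common, and they disappear once you dilute the matrix in medium.

Your test plate is the check that counts. Normal attachment and growth, together with clear material that pipettes smoothly, show that it is doing everything a maintenance coating needs to do. There is no need to adjust the pH, test each aliquot or ask for a replacement.

Store the aliquots at between minus 20 and minus 80 °C in a freezer without automatic defrosting. Thaw each on ice or overnight in the fridge, and dilute it in cold DMEM/F-12 at your usual ratio, commonly 1:100. About 1 ml covers one well of a six-well plate, and an hour at 37 °C is enough for coating. You can also coat several dishes at once and keep them sealed in the fridge for up to two weeks, provided the surface stays wet. Hold the tubes near the top while you work, as small aliquots warm quickly in your fingers and can start to gel.

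When you label the box with the lot number and dilution, add that the aliquots look yellow when frozen, so nobody throws them out by mistake.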